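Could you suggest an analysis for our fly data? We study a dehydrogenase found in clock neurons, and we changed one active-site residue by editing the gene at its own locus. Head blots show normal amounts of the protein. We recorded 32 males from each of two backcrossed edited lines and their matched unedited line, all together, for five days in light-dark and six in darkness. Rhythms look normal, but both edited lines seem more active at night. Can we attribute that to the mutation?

Your enzyme is made from its own locus in normal amounts, so these flies have no extra protein to produce. Had you overexpressed it with tim-Gal4, I would ask for UAS-lacZ and UAS-luciferase crosses too. With that driver, even unrelated proteins can move activity between day and night while free-running rhythms stay normal, and parental controls cannot expose this. Your design has no such burden, and the unedited line is the right comparison.

Go ahead with the recordings you have.

1. For each fly, find mean day activity, D, and mean night activity, N, and calculate (D − N)/(D + N).
2. Keep light-dark and darkness separate, using subjective day and night for the latter.
3. Compare the three lines by ANOVA with Tukey's test.
4. Look at D and N individually, since a lower index could mean quieter days, busier nights or both.

If both edited lines differ from the control in the same direction, report that the mutation changes how activity is divided between day and night.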